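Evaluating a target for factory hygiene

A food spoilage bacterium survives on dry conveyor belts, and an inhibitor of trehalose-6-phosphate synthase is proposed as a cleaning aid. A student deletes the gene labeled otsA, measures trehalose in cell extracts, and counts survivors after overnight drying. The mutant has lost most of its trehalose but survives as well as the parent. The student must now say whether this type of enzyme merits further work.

Depletion identifies a major supplier of a product. It does not exclude a related enzyme that supplies little yet controls survival, and that an inhibitor might also block.

The student should therefore find all synthase copies by protein similarity, list other routes to trehalose, and disrupt each. Every mutant undergoes drying, including those with normal trehalose. Any defect needs complementation, while uniformly negative results call for combined deletions. Only then can the family be rejected. Evidence for such specialized copies is mixed across laboratories, so it must be checked in the organism at hand.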